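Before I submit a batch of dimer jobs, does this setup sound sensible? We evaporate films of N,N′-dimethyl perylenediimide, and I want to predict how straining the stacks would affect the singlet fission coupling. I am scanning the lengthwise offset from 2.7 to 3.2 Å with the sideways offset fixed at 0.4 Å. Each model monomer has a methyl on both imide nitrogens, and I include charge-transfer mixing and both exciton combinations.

Go ahead and submit them. Methyl models cause trouble in this range of offsets when they stand in for longer chains. The discarded atoms may have rested over the next molecule's aromatic core, and losing them can distort couplings enough to reorder packings. In your material, methyl is the entire substituent, so the model already contains every atom of the real molecule. Extending it to ethyl would introduce contacts that your films do not have. Run the scan with your present monomers at the intended stacking distance. There is no truncation to test.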